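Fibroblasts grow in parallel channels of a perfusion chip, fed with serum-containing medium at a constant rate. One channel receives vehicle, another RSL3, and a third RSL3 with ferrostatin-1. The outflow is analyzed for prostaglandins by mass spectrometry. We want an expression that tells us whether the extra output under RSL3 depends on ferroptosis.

Start with a vehicle output V, assuming negligible background. Induction multiplies it by k, giving I = kV. Ferrostatin-1 may scale production even in healthy cells by a factor s, so the drug alone gives F = sV. If an induction factor r survives co-treatment, IF = rsV.

The usual comparison, IF/V, therefore equals rs. It reaches one whenever s = 1/r, even if induction is untouched. Only a ferrostatin-only channel lets s cancel:

IF/F = r, while I/V = k.

Add that channel, since s must be measured in each system, and confirm that F is quantifiable. Taking logarithms gives

log(k/r) = (log I − log V) − (log IF − log F).

This is the interaction in a two-way ANOVA on log concentrations from independent runs. Estimate its confidence interval. An r near one and clearly below k indicates blockade beyond basal suppression, whereas similar values leave dependence unresolved.

Now restore the background: outflow equals inflow plus release minus uptake. Death can raise outflow just by ending uptake. Perfuse a cell-free channel too, and claim net release only when I exceeds both it and V.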